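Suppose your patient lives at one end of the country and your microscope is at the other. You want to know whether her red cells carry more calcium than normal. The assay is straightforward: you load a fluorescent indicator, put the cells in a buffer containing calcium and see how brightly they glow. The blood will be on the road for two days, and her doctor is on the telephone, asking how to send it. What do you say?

Many of you will say heparin, unrefrigerated, because chelators take calcium away and cold slows the pumps. But who feeds those pumps? A sealed tube holds only so much glucose. As ATP falls and membranes suffer, calcium gets in, and even healthy cells look abnormal. Switch to warm EDTA and they simply leak when they meet your buffer.

So ask for a full tube of citrate-phosphate-dextrose-adenine, or CPDA, kept at four degrees and never frozen. Fresh cells read much the same with or without a chelator. What seems to count is the state they arrive in. Feeding or cooling will each give you about three days, and you should do both.

Have healthy blood make the same trip. On arrival, check hemolysis, supply glucose and calcium, and read at a set time after the signal settles.

Now, the evidence is modest, and laboratories disagree. Test it beforehand by storing patient and control blood and dividing each day's reading by its fresh value. If storage shifts it nearly as much as disease would, the patient must come to you.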